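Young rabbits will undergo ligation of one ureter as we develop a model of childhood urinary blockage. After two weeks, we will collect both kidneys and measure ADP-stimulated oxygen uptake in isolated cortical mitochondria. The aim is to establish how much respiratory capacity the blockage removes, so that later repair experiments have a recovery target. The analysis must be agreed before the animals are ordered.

The primary estimate will be obstructed minus sham, using concurrently sham-operated rabbits whose samples are processed alongside the others. The unligated kidney may itself deteriorate under extra filtration and circulating injury signals, so using it as the baseline could conceal damage and set the recovery target too low.

We will also estimate unligated minus sham and the paired difference between sides, giving confidence intervals for all three. Evidence from mice is limited and may not transfer, so unligated kidneys will count as normal only if their interval against sham excludes a meaningful change.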